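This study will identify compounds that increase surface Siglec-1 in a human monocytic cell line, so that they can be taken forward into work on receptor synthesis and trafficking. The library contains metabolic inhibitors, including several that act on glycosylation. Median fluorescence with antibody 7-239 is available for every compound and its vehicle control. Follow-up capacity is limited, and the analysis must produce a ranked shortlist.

Candidates will be restained and ranked by their 7D2 signal relative to vehicle. Ranking on 7-239 could reward compounds that merely lower sialylation, because a cell's sialic acids can shield Siglec-1 even from this nanomolar antibody. Clone 7D2 also blocks ligand binding but largely escapes that effect.

Compound and vehicle cultures will each be split between buffer and Clostridium perfringens neuraminidase (0.4 U/ml, one hour, 37 °C), with MAL-II staining to monitor sialylation. Both clones will be titrated in both arms and used in separate tubes. We will calculate R as the enzyme-to-buffer ratio of background-subtracted medians, and report R(7-239) / R(7D2) as an uncalibrated unmasking index. We expect it to exceed one in vehicle cultures if masking is present.

Compounds that raise 7-239, leave 7D2 nearly unchanged and move the index toward one will be set aside as probable unmasking agents, subject to confirmation by increased, Siglec-1-dependent GM3 liposome binding. Because evidence for the reference comes from one unrelated line, compounds that raise both stains will undergo surface biotinylation and immunoblotting before advancing.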